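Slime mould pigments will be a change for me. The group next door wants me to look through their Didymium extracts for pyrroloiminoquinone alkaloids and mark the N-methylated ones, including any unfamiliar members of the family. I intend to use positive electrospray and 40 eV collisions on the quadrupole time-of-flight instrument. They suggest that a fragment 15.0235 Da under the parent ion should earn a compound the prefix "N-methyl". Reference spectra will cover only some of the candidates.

I can't award the prefix that way. Under these conditions makaluvamine I, a family member lacking any methyl, loses •CH₃ and CH₄. I don't know that unfamiliar slime mould analogues behave likewise, but any that did would be misnamed.

After calibrating and measuring mass bias, I'll run methyl-free and N-methyl standards for each class, starting with makaluvamines I and A. Only where the methylated partner alone loses methyl will I count the loss as support. Names will come from precursor formula plus a matching reference spectrum.

Lacking a reference, my first thing to try is a 14.0157 Da (CH₂) shift in both the precursor and a core fragment, relative to an unmethylated relative. That idea needs testing on standards, and placing the carbon on nitrogen still takes NMR or a standard's retention time and spectrum.

Reading this, my benchmate asks, "What makes it do that, and would another explanation change your plan?"

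Probably the ring core rearranges, by a path not yet worked out. My plan rests on the observed loss, so it stands either way. Methyl loss alone earns no prefix.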